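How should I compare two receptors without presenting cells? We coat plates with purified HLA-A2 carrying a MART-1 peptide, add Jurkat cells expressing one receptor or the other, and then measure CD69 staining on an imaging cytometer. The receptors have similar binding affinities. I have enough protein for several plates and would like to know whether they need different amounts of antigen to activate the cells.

Most people would coat at one generous concentration, leave the cells overnight and count the positives. That can produce a false tie. CD69 accumulates until it levels off, so a less efficient receptor can make up its deficit during the night. Receptors around tenfold apart in early sensitivity may then look alike. Coated plates and a camera do not remove this problem, because the plateau arises in the cells. Read them at about 4 hours instead.

1. Check that the lines have similar surface CD3 and similar tetramer binding relative to CD3.
2. Run a pilot at 2, 4, 6 and 20 hours. Support for the 4-hour figure is narrow, and your format may run at another pace. Keep that time if the stronger line has cleared background and is still gaining CD69, and adjust it otherwise.
3. Coat triplicate wells with a dilution series spanning several orders of magnitude, and add equal cell numbers.
4. Include wells with an irrelevant peptide complex, wells with receptor-negative cells, and anti-CD3-coated wells for each line.
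5. Stop everything at the chosen early time. This includes the anti-CD3 wells, where a long incubation could disguise a generally slow line.
6. Stain for viability, CD3 and CD69, and image with fixed settings that do not saturate the detector. Record intensity per live cell as well as the fraction positive.
7. Choose a response on the rising part of both dose curves. Divide the coating concentration that the weaker line needs to reach it by the concentration that the stronger line needs.

That ratio is the sensitivity gap in your format. Attribute it to the receptors only if the anti-CD3 responses agree. If the curves coincide, try a shorter stimulation or examine CD3ζ phosphorylation before reporting no difference.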